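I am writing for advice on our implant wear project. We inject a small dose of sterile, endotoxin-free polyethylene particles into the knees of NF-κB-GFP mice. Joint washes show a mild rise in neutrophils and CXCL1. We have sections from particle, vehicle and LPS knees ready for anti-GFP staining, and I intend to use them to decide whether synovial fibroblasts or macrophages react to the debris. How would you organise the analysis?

I would base the answer on qPCR of sorted cells. In the lung, mild sterile particles can cause inflammation while reporter staining stays negative in all cell types, probably because the signal is too weak. I cannot say that joints behave identically, but you can check by comparing your slides with the transcripts. Bright LPS knees would show only that you can see intense activation.

1. Establish timing first. Follow whole-synovium transcripts, wash chemokines and neutrophils at 3, 6, 12 and 24 hours. Use the peak, and keep early macrophage samples in case their response is brief.
2. Set up particle, time-matched vehicle and LPS groups with no fewer than four independent preparations. Wild-type animals will do. You will probably need to pool knees, and each pool is one replicate.
3. Digest all samples identically, since digestion itself can induce genes. Sort macrophages as CD45-positive, F4/80-positive, Ly6G-negative cells, and fibroblasts as podoplanin-positive cells lacking CD45 and CD31.
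4. Recheck purity. Stray neutrophils carry Tnf and Il1b transcripts and can make quiet macrophages appear active.
5. Run Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. After confirming that Actb and Hprt are stable, subtract their mean Ct from each target to obtain ΔCt. Subtract that cell type's vehicle ΔCt to obtain ΔΔCt. Give both 2^(−ΔCt) for abundance and 2^(−ΔΔCt) for induction.
6. Name a responder when several genes increase across preparations, even if its GFP stain is empty. Engulfed debris and high resting expression do not qualify. Cells that stay flat at all times but react to LPS have no detectable response.
7. Compare the induced genes with the wash chemokines and whole synovium. An unexplained signal suggests that you lost or omitted a population.

To claim NF-κB involvement specifically, add direct evidence such as DNA binding in the responding fraction.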